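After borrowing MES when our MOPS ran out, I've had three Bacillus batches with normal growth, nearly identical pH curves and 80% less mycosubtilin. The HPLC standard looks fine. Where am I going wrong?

The MES is the likeliest cause, and your technique may be fine. At around 100 mM it can cut B. subtilis mycosubtilin production severalfold even when growth and pH look normal. Go back to 100 mM MOPS alone (20.9 g/L free acid), and avoid stretching it with MES, since a blend may inhibit too.

Strains may differ in sensitivity, so confirm it with duplicate flasks of MOPS, the borrowed MES and both together, each at its usual concentration and the same starting pH. Use one batch of base medium and one fresh inoculum. Sample about every 12 hours for at least 72, as mycosubtilin can peak and decline. If only MOPS alone produces well, the MES or something in it is inhibitory. If the mixture also works, inadequate buffering is more likely. If all are low, go back to an early freezer stock and fresh ingredients.

If that doesn't settle it, check these:

- The MES stock may be at fault. The free acid and sodium salt leave different ion loads after adjustment, and an old or autoclaved stock may have degraded. Check the label and your calculation, discard any yellow solution, and filter sterilise a fresh stock from another lot, using your usual base. It's unclear whether the inhibitor is MES itself or a contaminant, so a new lot may not help.
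- A small pH difference may still matter. MES has a pKa near 6.1, against 7.2 for MOPS, and buffers poorly above about 6.7. Use a freshly calibrated electrode and check that the curves match the old MOPS runs as well as each other.
- The product may be getting lost before HPLC. Mycosubtilin can stay with cells, precipitate or foam, and a good standard only validates the instrument. Extract a pellet with methanol, and spike standard into both spent media before sample preparation. If recovery is poor, extract whole broth.
- Something else may have changed at the same time. Check the yeast extract lot, inoculum, fill volume and actual incubator temperature, since mycosubtilin production is sensitive to temperature, aeration and amino acid supply.

While you wait for MOPS, PIPES or HEPES is a closer substitute at pH 7, but check the yield in one flask first.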